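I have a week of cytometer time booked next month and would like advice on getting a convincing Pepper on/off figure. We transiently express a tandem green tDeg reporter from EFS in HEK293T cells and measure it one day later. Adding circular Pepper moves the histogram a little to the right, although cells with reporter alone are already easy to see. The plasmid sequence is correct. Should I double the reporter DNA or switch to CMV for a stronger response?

Go down in expression, because both changes you suggest are likely to brighten the off state. Pepper works by rescuing protein that would otherwise be destroyed. When production exceeds the cell's capacity for disposal, protein survives without rescue, and that seems to happen even with EFS.

Before your booking, clone the same reporter behind UbC and miniCMV. UbC is my first choice, as it can give around tenfold activation where EFS gives around twofold. Weaker is not always better, and miniCMV may reach only about sixfold. Those estimates have not been widely tested, so include all three.

On the cytometer, run every construct with and without Pepper at your usual time, with similar aptamer expression throughout. Take the mean of the Pepper sample over the mean of its own control, and record whether autofluorescence was removed. Use the largest ratio for which the control is nearly dark and the positive cells are readily detected.

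If you then want more light, make each molecule brighter, for example with a twelve-unit split-GFP design. If recloning is impossible, test lower EFS plasmid doses, though that may not be enough.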